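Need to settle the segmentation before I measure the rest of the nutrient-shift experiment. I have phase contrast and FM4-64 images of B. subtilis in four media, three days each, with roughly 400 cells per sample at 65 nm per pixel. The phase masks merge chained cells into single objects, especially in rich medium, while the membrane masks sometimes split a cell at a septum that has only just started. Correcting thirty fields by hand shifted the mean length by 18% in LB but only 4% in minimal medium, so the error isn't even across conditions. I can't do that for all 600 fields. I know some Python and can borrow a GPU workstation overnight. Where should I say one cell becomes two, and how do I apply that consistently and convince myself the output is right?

I'd count two cells once the membrane stain shows a complete septum across the full width, whether or not the daughters have separated. A partial septum stays one cell. This avoids counting chains, whose length varies with medium. FM4-64 can't prove that the cytoplasms are sealed off, so state it as an operational definition.

1. Keep the phase masks for outlines, and use the membrane channel to decide where to cut. Check channel registration first.

2. Extract each object's centreline with scikit-image and find membrane intensity peaks along it, averaging over about three pixels.

3. At each peak, divide the background-subtracted intensity in the central third of the width by that of the nearby side wall. A complete septum is a continuous bright line, whereas an early one is bright at the edges and dips centrally. Using a ratio limits the effect of staining differences.

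4. Check that your thirty corrected fields follow this rule. Choose one cutoff on twenty and hold back ten, adding fields until every medium and day is represented in the test set.

5. On the test fields, count false splits and merges and compare length distributions for each medium. I'd aim for mean length bias below about 2 to 3% in every medium, and well below the smallest difference you care about. Have a colleague annotate a few fields blind to show how closely people agree.

6. Freeze the settings, run all 600 fields, exclude cells touching the border, and inspect random overlays plus the longest and shortest cells.

If cutting fails because cells are crowded or curved, fine-tune Omnipose or Cellpose overnight on both channels using your training fields. Use one model for all media and validate it the same way.

Finally, rerun with stricter and looser septum cutoffs to see whether the differences between media hold. Use the three days as your replicates, and report the residual error for each medium.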